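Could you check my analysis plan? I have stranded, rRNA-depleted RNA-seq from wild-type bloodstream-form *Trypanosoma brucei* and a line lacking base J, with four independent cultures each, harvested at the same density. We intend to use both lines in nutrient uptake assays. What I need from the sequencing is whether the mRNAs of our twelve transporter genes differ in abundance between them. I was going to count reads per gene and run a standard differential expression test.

Your plan is sound, and the libraries you have will answer the question.

Library choice becomes a problem in a J-null line when antisense RNA is used to judge transcription termination. Depleted libraries carry roughly 10–100 times more baseline antisense than poly(A)-selected ones, which probably explains why they miss the local peaks caused by J loss. They do detect the broad rise after loss of histone variant H4v, which poly(A) selection largely misses, so termination comparisons call for both preparations.

You are measuring transporter mRNAs, however. Those reads come from the sense strand, where the two preparations give similar coverage, and your stranded protocol keeps antisense out of the counts. Go ahead as follows.

1. Check read quality, trim adapters and align all eight libraries to the same reference.
2. Confirm the strand setting on a few abundant genes, since a reversed setting would count the wrong RNA.
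3. Count sense reads over all annotated coding sequences. If any transporters belong to nearly identical tandem copies, count each such family as one group.
4. Inspect a principal component plot for outliers, swapped labels and batch effects.
5. Give the raw counts for the whole genome to DESeq2 or edgeR, so that normalization and variance estimates do not rest on twelve genes. Include batch in the model if the cultures were processed in separate rounds.
6. Extract the fold change, its uncertainty and the adjusted p-value for each transporter. Before calling a gene unchanged, check that the uncertainty excludes a difference large enough to affect your assays.

Report the results as steady-state sense RNA abundance in depleted libraries. You do not need a second preparation.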